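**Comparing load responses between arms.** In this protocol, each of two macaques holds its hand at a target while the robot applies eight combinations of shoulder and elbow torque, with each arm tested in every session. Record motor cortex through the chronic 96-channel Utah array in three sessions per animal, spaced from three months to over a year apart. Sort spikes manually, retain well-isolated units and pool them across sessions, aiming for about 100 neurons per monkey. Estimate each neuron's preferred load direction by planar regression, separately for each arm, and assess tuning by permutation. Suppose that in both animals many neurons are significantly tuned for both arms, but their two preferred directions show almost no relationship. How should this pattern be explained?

Let's imagine that we report unrelated preferences and are wrong, although isolation and permutation tests looked fine. Which step could have fooled us?

Neither check tells us whether the fixed array recorded a neuron twice. But our sessions are at least three months apart, and the units on a Utah array largely turn over across weeks to months. A few may persist, slightly reducing our effective sample size. Even extensive duplication would mostly repeat existing pairs of preferred directions, making us overconfident without erasing a relationship between them. Both arms are tested within each session, so each pair also avoids any matching across months.

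Next, could noisy estimates hide a real relationship? Noise does weaken agreement, especially for the smaller ipsilateral responses. However, erasing strong agreement would need angular errors approaching 90 degrees, whereas significantly tuned neurons should have errors of roughly a few tens of degrees at most. We can confirm this by comparing split halves of the trials within each arm.

Finally, we could have mismatched the coordinates, since the arms are mirror images. A reflection can make an orderly relationship look scattered when we plot only angular differences. Defining both arms' loads as flexion and extension torques handles this, and plotting one preferred direction against the other would expose any remaining reflection.

None of these is likely to produce the pattern in both animals. We should read it as real: motor cortex carries load information for both arms, but a neuron's preference for one says little about its preference for the other. That argues against the ipsilateral response being a weak copy of the contralateral one. It fits largely separate population patterns within shared neurons, which could let downstream circuits distinguish the arms, although it does not show that the ipsilateral activity drives muscles.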